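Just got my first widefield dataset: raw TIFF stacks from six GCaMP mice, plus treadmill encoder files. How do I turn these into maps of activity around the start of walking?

Convert each movie to ΔF/F, cut out a window around every walking onset, and average those windows. Get one session working first, in Python or MATLAB.

Start by putting frames and encoder samples on one clock, ideally using recorded camera triggers, and check for dropped frames. If blue and violet frames alternate, separate them. Motion correct, mask the brain, bin to about 256 pixels across, and calculate ΔF/F using each pixel's median during rest as F. Regress smoothed violet ΔF/F out of blue to reduce blood artifacts, since walking alters blood volume.

Convert encoder counts to speed and smooth over about 200 ms. As a starting rule, find bouts exceeding 1 cm/s for two seconds after three seconds of stillness, then step back to the first movement. Plot these onsets on the speed trace to check them.

Extract three seconds either side and subtract the mean from two to one seconds before onset, since activity rises before the belt moves. Average within each mouse, aiming for at least 20 bouts. Align to the Allen atlas using bregma and midline landmarks, then average the six mice equally and plot 250 ms bins on one color scale.

Expect a widespread increase, prominent in limb and medial areas. Sharp vessel patterns suggest residual blood or motion artifacts. Much of the rise may be neural, but through intact skull, blood changes alone can produce a fast rise and slow decline that may survive violet correction. To check, run GFP-only mice with the same preparation through the same pipeline, and trust responses that clearly exceed theirs at similar speeds. Until then, describe your maps as fluorescence changes.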